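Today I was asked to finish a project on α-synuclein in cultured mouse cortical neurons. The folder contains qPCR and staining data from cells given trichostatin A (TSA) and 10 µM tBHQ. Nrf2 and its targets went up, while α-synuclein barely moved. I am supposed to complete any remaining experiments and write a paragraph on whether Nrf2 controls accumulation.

I cannot write that Nrf2 is ineffective yet. Target induction shows that tBHQ reached the pathway, but this dose also stresses neurons, which might promote enough aggregation to hide a benefit. That remains a hypothesis, and more replicates of the same treatment would not settle it.

What I need is equal activation with less harm. I will run 8-hour titrations of CDDO-TFEA (5, 50, 250 nM) and tBHQ (1, 10, 50 µM). Astrocytes will supply the Srxn1 qPCR readout, since their Nrf2 is available. Separate astrocyte-free neurons will supply Jun levels and survival at 24–48 hours. Matching on Srxn1, I will pick an effective dose that spares neurons on both counts, most likely 250 nM CDDO-TFEA.

That compound goes on for 24 hours after 8 hours of 1 µM TSA. I will recheck Nrf2, Hmox1 and Nqo1, include single-drug and Nrf2-knockout controls, and confirm with fibril seeding. If only combination-treated wild-type neurons lose α-synuclein, my paragraph will say that Nrf2 lowers its burden in these cultures.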